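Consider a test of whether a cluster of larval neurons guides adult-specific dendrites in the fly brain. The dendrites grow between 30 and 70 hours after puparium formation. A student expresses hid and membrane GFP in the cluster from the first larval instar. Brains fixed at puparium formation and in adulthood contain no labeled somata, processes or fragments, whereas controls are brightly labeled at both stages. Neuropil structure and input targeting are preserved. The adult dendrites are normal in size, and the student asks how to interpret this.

An ablation tests a developmental role only if the cells are gone when the process occurs. This becomes a concern when hid is switched on shortly beforehand and loss is confirmed only in adults. Removal from the pupal brain can take days, and something like half the membrane signal may persist two days after onset, although the rate will vary with cell type. Drivers must then be compared by their loss during growth.

Here, the cells and their fragments were already absent at puparium formation, 30 hours before growth began. No detectable material remained to provide contact cues, and an earlier driver would add nothing.

The ordinary analysis therefore applies. The student should document ablation by calculating R, the mean GFP divided by the mean neuropil counterstain, in matched regions and depths. Loss at each stage is 1 − mean R(ablated) / mean R(control). Dendrite size is then compared between groups, with brains as replicates and a confidence interval for the difference. Within that precision, the dendrites reach normal size without the cluster.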